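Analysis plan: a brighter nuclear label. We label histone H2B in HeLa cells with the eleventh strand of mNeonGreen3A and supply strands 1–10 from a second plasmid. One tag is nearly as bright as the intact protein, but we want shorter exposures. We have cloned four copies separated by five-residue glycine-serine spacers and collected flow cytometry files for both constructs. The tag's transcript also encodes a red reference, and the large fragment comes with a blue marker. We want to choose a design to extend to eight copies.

Green signal arises only when a strand is free to complete a barrel. Native mNeonGreen3A repeats probably stick together through hydrophobic residues, so expect four copies to add only about a third more signal, despite spacers and excess partner. We will therefore redesign the repeat before extending it.

Every repeat will keep positions 1–13 and lose the final aspartate and two methionines, which contribute little to the fold. We will make variants ending in one or two added aspartates, intended to repel neighbors, each with or without tyrosine replacing phenylalanine 12. The spacers and H2B will stay.

We will rank these as four-copy arrays beside the native array, because single tags can hide the defect. Transfections will use fourfold excess large-fragment plasmid and constant total DNA. Brightness B is the median green-to-red ratio in blue-positive cells, and gain is B(4)/B(1). We will also compare B with intact protein, since a weakened single tag inflates gain.

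Self-association rests on a structure prediction, so measured brightness will decide. At eight copies, we will recheck brightness, the emission spectrum and aggregation in highly expressing cells.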